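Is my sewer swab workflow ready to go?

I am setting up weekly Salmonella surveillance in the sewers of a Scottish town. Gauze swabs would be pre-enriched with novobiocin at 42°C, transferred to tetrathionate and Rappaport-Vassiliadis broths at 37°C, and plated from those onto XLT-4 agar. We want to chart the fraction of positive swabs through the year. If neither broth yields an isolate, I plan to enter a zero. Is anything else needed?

Audit a batch of those zeros first. The same recipe, applied to creek swabs in the southeastern US, misses Salmonella that grows from the pre-enrichment itself, and can lose upwards of about a fifth of positives. Sewage may or may not behave alike, but if it does, your chart will run low and could show false troughs.

Retain the pre-enrichments from about 30–60 swabs with two negative broths, including some from your leanest months. Working at biosafety level 2, streak them directly onto XLT-4 for 24–48 hours at 37°C. Store and plate a blank and a Salmonella-spiked pre-enrichment identically, and redo the audit if either gives the wrong answer. Purify candidate colonies and confirm by antiserum agglutination, backed by PCR or mass spectrometry where needed.

One confirmed sample is enough reason to review your broth temperatures and media lots and adopt the direct plate. With none, it would probably overturn fewer than about 5–10% of your zeros. In that event, extend the audit if positives are rare. Otherwise, run your original workflow and audit again if recovery declines.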